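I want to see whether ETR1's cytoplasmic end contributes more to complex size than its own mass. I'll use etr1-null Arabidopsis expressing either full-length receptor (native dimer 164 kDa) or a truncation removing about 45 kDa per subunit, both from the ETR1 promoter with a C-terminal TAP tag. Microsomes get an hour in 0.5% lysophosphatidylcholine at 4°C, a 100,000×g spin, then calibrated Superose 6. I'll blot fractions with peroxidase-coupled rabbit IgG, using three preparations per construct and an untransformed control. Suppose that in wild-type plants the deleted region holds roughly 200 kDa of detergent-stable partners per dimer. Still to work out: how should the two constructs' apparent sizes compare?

Your truncation removes 90 kDa of receptor per dimer, so that is the shift to expect if the region contributes only its own mass. A conventional TAP tag adds roughly 40 kDa per dimer to both constructs, and both retain the membrane domain and should bind similar amounts of detergent. Those contributions largely cancel.

The partners are defined in wild-type plants, though, so could a C-terminal tag displace them? It would have to remove most of the 200 kDa to erase your effect. A tag attached at the end of a large, multidomain region is unlikely to cover all its binding surfaces, and nothing here suggests that binding needs a free C terminus. The native promoter also limits the chance of excess receptor outnumbering its partners. You can check by running wild-type extract with an ETR1 antibody: the tagged full-length complex should elute at about the same position or slightly earlier.

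The other consideration is that Superose 6 measures hydrodynamic size with modest resolution. Removing an extended domain can change apparent mass by more than its sequence predicts, so a shift only slightly above 90 kDa would be ambiguous. Your predicted shift is about three times that and should move the peak measurably with closely spaced fractions, even if the profiles overlap.

You should therefore see the full-length complex elute earlier and appear roughly 290 kDa larger, comprising 90 kDa of receptor and 200 kDa of partners. Allowing roughly 100 kDa for detergent, that would mean about 500 versus 210 kDa, with both values higher if other partners bind the retained region. This would support the cytoplasmic end contributing more than its own mass, although the excess is only an approximate measure of partner mass.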